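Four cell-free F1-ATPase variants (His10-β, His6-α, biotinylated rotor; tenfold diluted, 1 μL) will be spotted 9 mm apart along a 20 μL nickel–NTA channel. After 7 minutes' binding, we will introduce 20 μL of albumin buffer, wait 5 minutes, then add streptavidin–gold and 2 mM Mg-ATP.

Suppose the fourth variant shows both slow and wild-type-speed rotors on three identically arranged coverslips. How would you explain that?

Your camera reports the movement of a gold particle on whichever motor is bound at that position. Only location identifies the variant, because all four carry the same His tags and biotin. The question is therefore whether another variant could reach the fourth spot.

Diffusion alone won't do it, since a protein moves only a few tenths of a millimetre in these times. The wash can, however. Adding 20 μL to a 20 μL channel sweeps unbound enzyme from upstream spots across the downstream surface without fully clearing it, and you then allow five minutes for binding. Albumin blocks nonspecific adsorption but does little to stop His tags binding free nickel–NTA. Because you select individual rotating particles, even slight carry-over could supply a visible population, especially if the resident variant rotates poorly.

A uniformly slow fourth variant would then show exactly your mixture. Three identical layouts would reproduce the transfer each time. True kinetic heterogeneity is possible, and gold attachment also varies, but drag or surface contact mainly slows motors and would less readily explain a distinct group matching wild-type speed.

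Assuming the fourth spot is downstream of a variant with wild-type speed, my leading explanation is carry-over, with the slow rotors representing the fourth variant itself. Test it alone in a fresh channel, then reverse the order and leave a downstream position blank. Fast rotors that vanish in isolation and appear at the blank would confirm transfer. If so, use separate channels; only a mixture that persists in isolation warrants a mechanistic explanation.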